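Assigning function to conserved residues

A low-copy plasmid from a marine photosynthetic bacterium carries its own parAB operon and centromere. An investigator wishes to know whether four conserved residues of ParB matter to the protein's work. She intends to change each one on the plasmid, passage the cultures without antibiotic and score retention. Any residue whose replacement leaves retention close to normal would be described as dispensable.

Every allele here would be tested only at its native locus, an arrangement that can conceal a substantial defect. In E. coli mini-F, SopB proteins that stimulate their partner ATPase poorly cause little extra loss in that position. They increase loss hundreds of times when the operon is expressed from another plasmid at roughly tenfold the native level. Whether the marine system behaves alike is unsettled, so normal retention leaves the function of these residues unresolved.

The investigator should keep her assay, which measures what the natural plasmid tolerates, and add a second. She should express each parAB allele from a compatible low-copy vector and follow a test plasmid that retains the centromere but lacks parAB. Selection stays on the supplying vector only, and loss per generation is measured at least three times beside wild-type and partition-free controls.

In a usable setup, wild type keeps the test plasmid fully stable, and a known weak allele departs further from wild type than it does at the native locus. If either check fails, the first thing to try is measuring protein levels and adjusting expression. Once both pass, she should rank her four mutants by the two-plasmid rates.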